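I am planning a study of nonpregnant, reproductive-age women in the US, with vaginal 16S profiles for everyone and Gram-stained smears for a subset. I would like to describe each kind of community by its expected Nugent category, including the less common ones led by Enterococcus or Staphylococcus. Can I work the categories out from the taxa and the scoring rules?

A smear score is built from cell shapes counted under the microscope, while a profile is built from shares of DNA reads. On paper, your two coccal communities earn four points for lacking lactobacilli and nothing for the cocci. On real slides they often score 0–3, so a low score need not mean Lactobacillus dominance. My own hunch is that lactobacilli with a small share of reads can still be numerous enough to count.

Pull out the profiles low in Lactobacillus, Gardnerella and BVAB1, known as IV-C, and keep their subtypes apart, especially Enterococcus (C2) and Staphylococcus (C4). Have one smear per woman scored by someone who has not seen her profile. For each subtype, calculate the proportion in each Nugent category. I would start with those proportions as your expectations, then see whether new, blindly read slides bear them out.

Use the conventional reading for your Lactobacillus-rich and Gardnerella-rich groups. For C2 and C4, collect more smears if pairs are scarce, and leave the expected category blank until you have them.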